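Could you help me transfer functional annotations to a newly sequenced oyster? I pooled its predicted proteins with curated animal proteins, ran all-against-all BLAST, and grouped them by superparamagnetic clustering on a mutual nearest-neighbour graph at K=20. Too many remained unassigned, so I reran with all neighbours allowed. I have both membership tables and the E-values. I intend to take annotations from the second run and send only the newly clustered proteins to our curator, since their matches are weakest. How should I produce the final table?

Fix the clusters first, because your curator may be checking the wrong proteins. Allowing all neighbours also adds links to established families. Their members can supply most of the extra errors while the newcomers are mostly right.

Evidence for that split is limited, so check your curated proteins. The error change equals the change among proteins clustered in both runs, plus errors among those gained, minus former errors among those lost.

Then rebuild in stages:

1. Drop pairs with E above 0.1 and set d = −1/log10(E).
2. Cluster at K=2, heating until everything melts. Collect the leaves, meaning clusters that melt without splitting into two or more groups of at least three.
3. Freeze their memberships. Replace each leaf with the member whose summed distance to the others is smallest.
4. Cluster these representatives with all unassigned proteins at K=6, repeating at 20, 64 and all neighbours. Representatives keep their earliest assignment.

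Transfer a label when a cluster has at least four annotated members and at least half share it. Stop when additions become too inaccurate, and have your curator sample early clusters too, since freezing preserves their mistakes.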